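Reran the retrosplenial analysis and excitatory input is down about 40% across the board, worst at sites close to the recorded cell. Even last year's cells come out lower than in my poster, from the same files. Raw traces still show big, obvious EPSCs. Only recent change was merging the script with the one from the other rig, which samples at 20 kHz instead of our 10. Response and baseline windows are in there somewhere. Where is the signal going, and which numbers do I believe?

The merged script is almost certainly losing the signal, since the same files now give different answers. Believe the poster provisionally, and set aside everything analyzed since the merge.

My bet is that windows defined in samples for 20 kHz are being applied to your 10 kHz data. A window meant for 7 to 50 ms after the flash would become 14 to 100 ms, missing early EPSCs and diluting the mean with quiet trace. Nearby sites would suffer most because their input tends to arrive earliest. A stretched baseline could also reach into the response and subtract it away. A wrong time step would halve charge uniformly, so it can't explain the distance effect alone.

Take one poster cell and plot a near and a far trace, shading the samples each script actually uses for baseline and response. Check flash onset against the photodiode or trigger channel. If the windows match, compare the direct-response exclusion masks, especially whether excluded sites now count as zeros, which would also hit nearby sites hardest.

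Define all windows in milliseconds and convert using the rate in each file's header. Test a synthetic 100 pA, 10 ms pulse inside the response window at both rates, which should give 1 pC. Once you reproduce the poster values, rerun everything, including the other rig's data.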